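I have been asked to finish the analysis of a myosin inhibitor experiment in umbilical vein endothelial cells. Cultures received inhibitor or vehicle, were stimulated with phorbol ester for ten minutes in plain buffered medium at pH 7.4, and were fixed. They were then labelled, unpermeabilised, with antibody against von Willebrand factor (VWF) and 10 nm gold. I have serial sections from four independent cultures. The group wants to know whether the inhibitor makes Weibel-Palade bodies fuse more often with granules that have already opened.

I will compare inhibitor with vehicle directly, using the sections we have.

That comparison goes wrong when anti-VWF antibody is in the medium while living cells secrete. Disrupting actin by itself can leave fused granules open for minutes without increasing cumulative fusion, but together with antibody it causes a large rise, probably because trapped cargo stalls clathrin-mediated membrane retrieval. Having antibody in the vehicle arm does not cancel that interaction. Our cells, however, met the antibody only after fixation, when it could no longer affect secretion. The medium was also neutral, so acid was not preventing VWF from unfurling. There is no need for extra arms.

My steps are these.

1. I will code the samples so that I score them blind.
2. I will identify fused granules by gold on their externally accessible VWF.
3. I will follow each through the series and record whether its membrane clearly touches another granule.
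4. For each culture and arm, I will divide the number with contacts by the number of fused granules. Raw counts would also reflect how much secretion took place.
5. I will subtract the vehicle fraction from the inhibitor fraction within each culture, and report the mean of the four differences with its confidence interval.

A vehicle value near one in ten would be unsurprising, although that is only a rough guide. I will describe membrane contact as a proxy for fusion, since touching does not establish continuity.

If the fraction rises, I can attribute the rise to the inhibitor. It would not follow that myosin chooses fusion partners, because the drug might itself hinder cargo release or membrane retrieval. That would be a question for later work. The question I was given can be answered from these two arms.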